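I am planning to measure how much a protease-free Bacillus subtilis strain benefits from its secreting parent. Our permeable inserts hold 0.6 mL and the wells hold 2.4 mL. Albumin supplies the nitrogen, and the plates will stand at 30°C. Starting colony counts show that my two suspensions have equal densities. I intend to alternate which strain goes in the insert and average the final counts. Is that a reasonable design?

Your final counts will arise from a feedback loop. Producers make protease, digestion releases nutrients, and those nutrients build more producers. Non-producers draw on that supply through the membrane, which probably explains why enough of them can stall everything. Averaging your arrangements could therefore blend a thriving culture with a failed one.

Begin by verifying that nitrogen is available only through digestion. The washed protease-free strain should fail to grow alone on albumin.

Next, compute f = DnVn / (DnVn + DpVp), with D for density, V for volume, n for non-producers and p for producers. With the parent in the well, f is 0.6/3.0 = 0.2, and both should grow. With the parent in the insert, it is 0.8, and possibly neither will. Analyse these separately. As rough Bacillus guides, expect to lose a third of the yield at 0.1, most at 0.5 and nearly all above 0.75.

Then test that decline within one layout, since swapping changes position as well as ratio. Adjust densities to span f from 0 to 0.8 at several albumin concentrations. This matters because the guides come from an unfitted model with narrow experimental support. Findings in other organisms are mixed, with some cocultures drawing level with pure producers or yielding more.

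For each condition, sum the cells in both compartments. Also divide the final non-producer fraction by the initial one to obtain relative fitness. Report both, because a strain can gain share while yield plunges.

Wherever growth fails, compare with the parent facing cell-free medium to rule out dilution alone. Repeat the pairings on glutamate, which both strains should use without collapse.

Finally, budget nine days for albumin and three for glutamate, extending each culture until it plateaus. Do not stop just because the parent-only control has finished, and do not equate flat counts with death, since starved Bacillus sporulates.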